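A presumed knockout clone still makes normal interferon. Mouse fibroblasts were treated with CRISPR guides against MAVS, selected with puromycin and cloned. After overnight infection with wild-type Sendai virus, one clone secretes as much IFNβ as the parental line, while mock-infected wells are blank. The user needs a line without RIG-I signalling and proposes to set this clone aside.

Set the clone aside. Normal interferon after wild-type Sendai can conceal the loss of a partial or branch-specific contributor, and such targets need antagonist-deficient strains, unrelated stimuli, and NF-κB and IRF7 readouts. Here the target is MAVS, a core component whose loss this virus readily reveals. A full response therefore indicates that functional MAVS remains, probably through incomplete editing or a mixed clone. Screen other clones with the same assay, and confirm the unresponsive ones by sequencing and immunoblot. Extra stimuli are unnecessary.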